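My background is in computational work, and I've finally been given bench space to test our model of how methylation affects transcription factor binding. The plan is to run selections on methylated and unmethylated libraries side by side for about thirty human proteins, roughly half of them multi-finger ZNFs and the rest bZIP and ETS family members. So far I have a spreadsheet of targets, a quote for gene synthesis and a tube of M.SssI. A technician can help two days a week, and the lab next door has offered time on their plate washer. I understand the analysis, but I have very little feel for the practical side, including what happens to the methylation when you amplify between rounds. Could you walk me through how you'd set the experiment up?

PCR erases methylation, so you must remethylate before every round. Split each library into M.SssI-treated and mock-treated arms, and run both with the same protein preparation.

- Order a pilot set first. Include CREB1 and ELK1, which methylation inhibits, ZFP57, which prefers it, and a tag-only control.
- Have the binding domains synthesised in an SP6 vector with N-terminal eGFP, and express them in wheat germ extract. Multi-finger ZNFs tend to yield motifs much more often from this than from HEK293 lysate or E. coli-based translation, though your bZIP and ETS proteins may be less fussy. Try HEK293 cells if that fails.
- Use 30 to 40 random bases with CpG-free flanks and separate barcodes for each arm. Sequence both inputs.
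- Methylate purified DNA with about 4 units of enzyme per microgram and 160 µM fresh SAM for two to four hours at 37°C, then clean up. Check protection from HpaII in a control fragment each round, since stale SAM is a common failure.
- Bind a few hundred nanograms of DNA to bead-captured protein for 30 to 60 minutes, with 50 to 100 mM salt and poly(dI-dC). Give ZNFs 50 µM zinc and no EDTA.
- Run four rounds in duplicate, stopping PCR before the plateau and sequencing every round. Check that the washer has a magnet and retains your beads, or wash by hand.

Budget two days per round, with the technician covering methylation and cleanup. Expect more failures among the ZNFs, even when they express well. For quantitative tests on known sites, single-round Methyl-Spec-seq is a good alternative and avoids remethylation.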